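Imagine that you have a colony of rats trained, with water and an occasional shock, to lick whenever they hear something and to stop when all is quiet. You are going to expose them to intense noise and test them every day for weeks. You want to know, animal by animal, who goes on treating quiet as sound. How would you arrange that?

You might unplug the shocker, fearing you'll erase the effect. Yet many exposed rats keep licking through weeks of daily, mild, capped, intermittent shock, while shams hold back. Test without shock, a week or more apart, and even shams cross the baseline cutoff. That comes from few animals, and we don't know whether they're missing the shock or the practice. So keep the capped shock, and always give trained shams the same schedule and timetable. If they stay within the cutoff, use it. If they cross it, judge your exposed rats against their range.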